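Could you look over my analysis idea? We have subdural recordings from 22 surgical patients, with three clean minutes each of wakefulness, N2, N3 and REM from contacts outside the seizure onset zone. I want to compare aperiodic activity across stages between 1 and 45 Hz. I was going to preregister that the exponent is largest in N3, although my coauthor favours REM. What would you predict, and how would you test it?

Preregister knee frequency as your primary outcome, predicting that it is lowest in N3, and predict similar exponents in N2, N3 and REM. Your guess comes from broadband lines and your coauthor's probably from 30–45 Hz lines. Neither ranking carries over to a model that includes the bend, whose position itself changes a line's steepness.

Compute Welch spectra with 15-second windows and inspect them on log-log axes. Fit log10 P = b − log10(k + f^χ) with up to eight peaks, 1–12 Hz wide, then refit with k = 0.

Within each stage, compare BIC = N·ln(MSE) + p·ln(N), where N counts frequency bins and p is three per peak plus three with a knee or two without. Lower is better. R² will not settle this, since false peaks can absorb the curvature.

Calculate knee frequency as k^(1/χ), flag values outside your range, and test contrasts within patients. Report both exponents alongside it. Because the expected similarity rests on limited evidence, test χ against an equivalence margin chosen now. Keep wakefulness out of that test, as its exponent should be higher.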